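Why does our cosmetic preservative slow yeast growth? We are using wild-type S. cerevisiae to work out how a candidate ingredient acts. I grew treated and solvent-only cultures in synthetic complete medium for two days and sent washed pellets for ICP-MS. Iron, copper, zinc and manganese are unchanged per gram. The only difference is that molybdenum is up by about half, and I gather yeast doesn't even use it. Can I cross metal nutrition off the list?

Best answer: Keep it on the list, and test iron first. Limiting iron or copper can raise Mo in this yeast, and cells with impaired high-affinity iron uptake can show that rise while their essential metals look normal. Your ingredient might restrict iron, or the copper that iron uptake requires.

The Mo-only pattern comes from a single mutant screen, and other labs see iron or copper drop, so check that it applies to your treatment. Grow four cultures each of treated cells, solvent controls, iron-limited wild type, and fet3 and ctr1 deletions. Harvest and wash them identically, normalize for biomass, and look for high Mo, low Fe or low Cu.

Next, see whether treatment induces the iron regulon and increases sensitivity to an iron chelator. Add iron or copper separately and ask whether growth and Mo recover.

The main competing explanation is mitochondrial damage, especially if K and Mn fall, though it can raise Mo alone. Test growth on glycerol with and without the supplements. Record spent-medium pH too, since acidity might promote molybdate binding to the cell wall.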